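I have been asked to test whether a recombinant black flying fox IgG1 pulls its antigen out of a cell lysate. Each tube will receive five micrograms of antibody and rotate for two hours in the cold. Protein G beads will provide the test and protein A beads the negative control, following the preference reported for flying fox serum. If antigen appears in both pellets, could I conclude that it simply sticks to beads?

This control depends on one defined molecule failing to do something that a mixed population does poorly. But a weak response from the whole population can conceal strong responders within it. Once such a member is isolated, the supposed blank may become a second positive.

The population here is serum IgG, and I will be adding IgG1 alone. A mixture of subclasses probably lies behind the serum result, though that remains unproven. If both kinds of bead hold my antibody, both can bring down its antigen, and I would dismiss real recognition as background.

Recombinant black flying fox IgG1 is known to bind protein A as well as protein G, so antigen in both pellets would not demonstrate stickiness. I need to choose beads by this subclass's own binding, and treat either kind as a capture reagent. I will use protein A beads throughout, with one tube containing my antibody, one containing an unrelated antibody with the same constant regions, and one containing none. I will check for the heavy chain near 50 kDa in both antibody pellets, and accept specific capture only if antigen is enriched over both controls.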